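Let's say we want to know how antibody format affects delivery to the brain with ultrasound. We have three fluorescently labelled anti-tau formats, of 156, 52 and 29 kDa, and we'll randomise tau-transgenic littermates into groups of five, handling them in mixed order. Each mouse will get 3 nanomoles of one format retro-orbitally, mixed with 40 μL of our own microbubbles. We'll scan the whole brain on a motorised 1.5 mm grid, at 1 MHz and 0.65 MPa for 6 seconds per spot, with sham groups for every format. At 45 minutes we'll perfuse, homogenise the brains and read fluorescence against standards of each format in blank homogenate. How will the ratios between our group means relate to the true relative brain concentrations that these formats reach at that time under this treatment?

I start with what this kind of assay was built for. Reading a fluorescent tracer in perfused, homogenised tissue works best with stable tracers such as labelled albumin or dextran. It relies on known brightness per mole, on the label staying with its carrier, and on perfusion removing blood while leaving tissue contents behind. These three proteins will differ in brightness, but each is read against its own standards in the same matrix, so that difference cancels. Covalent labels should mostly remain on the proteins over 45 minutes. The smaller formats will undergo some renal breakdown, but labelled fragments would have to return to the blood and enter the brain in amounts rivalling intact protein to distort the ranking, which seems unlikely so early.

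Next I wonder whether ultrasound might open the barrier more in one group. Home-made microbubbles vary, as do retro-orbital injections and skulls. To create a false format effect, though, that variation would have to track format. Randomised littermates, mixed handling order, a fixed bubble volume and a motorised scan at fixed pressure leave little route for that, and averaging over the whole brain smooths differences between spots. I expect scatter rather than systematic bias.

Residual blood could inflate the long-circulating IgG most. After good perfusion, that should be small beside the ultrasound-delivered amount, and the matching shams indicate its scale. It matters more for ratios among the very low sham values.

I therefore expect the ratios of the sonicated group means, expressed in molar units, to approximate the true relative brain concentrations at 45 minutes, within sampling error. Faster clearance of the small formats, and differences in entry and retention, are part of those true concentrations. The ratios thus answer the question posed, although they do not measure barrier permeability alone.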